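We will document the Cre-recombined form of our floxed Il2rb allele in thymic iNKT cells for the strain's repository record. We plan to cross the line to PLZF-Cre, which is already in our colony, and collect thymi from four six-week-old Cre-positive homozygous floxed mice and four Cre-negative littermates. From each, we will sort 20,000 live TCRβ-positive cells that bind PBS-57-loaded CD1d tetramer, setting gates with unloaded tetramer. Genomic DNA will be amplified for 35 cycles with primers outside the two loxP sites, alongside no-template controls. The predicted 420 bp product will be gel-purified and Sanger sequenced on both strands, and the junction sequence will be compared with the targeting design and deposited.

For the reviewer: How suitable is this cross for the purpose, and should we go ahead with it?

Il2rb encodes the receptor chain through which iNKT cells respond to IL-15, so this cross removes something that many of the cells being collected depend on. Could that leave us with nothing to sequence? It would require virtually every recombined cell to disappear, which is unlikely, since immature iNKT cells and the NKT2 and NKT17 subsets depend much less on IL-15. Even dependent cells may persist if excision comes late or they retain receptor made beforehand.

Late or incomplete deletion would itself be a problem in a functional study, where a normal thymus could be misread as showing that the receptor is dispensable. This record makes no claim about function or efficiency, though. It asks only what sequence remains after the two loxP sites recombine, and a few hundred deleted copies among the roughly 40,000 alleles in each sample would be enough to show that. The flanking primers favor the short product, gel purification removes any longer one, and comparing both strands with the design will expose an unrelated band.

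I am confident that the cross is suitable, and having the driver in the colony makes it the practical choice. Go ahead as planned.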